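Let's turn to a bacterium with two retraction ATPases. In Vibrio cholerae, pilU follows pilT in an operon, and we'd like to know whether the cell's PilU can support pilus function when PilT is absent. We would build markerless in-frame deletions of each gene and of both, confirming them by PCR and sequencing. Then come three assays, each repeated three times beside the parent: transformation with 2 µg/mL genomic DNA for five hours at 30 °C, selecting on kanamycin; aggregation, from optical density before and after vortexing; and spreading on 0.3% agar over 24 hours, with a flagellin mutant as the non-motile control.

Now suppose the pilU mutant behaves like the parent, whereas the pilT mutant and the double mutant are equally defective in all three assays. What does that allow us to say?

The comparison that matters is the pilT mutant against the double mutant, which should differ only in having PilU. Since pilU lies downstream, deleting pilT could also silence it, making the two strains effectively identical. That would require losing most of its expression, though, and a sequenced, markerless in-frame deletion leaves transcription and translation through the locus intact. Provided you preserve pilU's ribosome-binding site, this is unlikely.

The two mutants could also look equal because an assay has bottomed out. Spreading and aggregation are coarse, indirect readouts, but transformation can span several orders of magnitude. With a well-transforming parent, any substantial contribution from PilU should lift the pilT mutant above the double, so this only limits what you can say about trace activity.

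You can therefore conclude that native PilU cannot detectably support these pilus functions without PilT, whereas PilT suffices without PilU under your conditions. Report the transformation detection limit alongside that claim. The result fits PilU being a PilT-dependent accessory motor, although it doesn't establish that mechanism or show that PilU is inactive when PilT is present.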